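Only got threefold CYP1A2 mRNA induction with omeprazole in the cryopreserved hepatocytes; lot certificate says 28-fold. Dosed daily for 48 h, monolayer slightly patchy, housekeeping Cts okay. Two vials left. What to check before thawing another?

My best bet is the patchy monolayer, since poorly attached hepatocytes induce weakly. Compare your post-thaw viability, seeding density, collagen coating, overlay and recovery time with the supplier's protocol.

First, though, look at the raw CYP1A2 Cts. An unusually early vehicle Ct suggests raised basal expression or genomic DNA compressing the ratio. Rerun the existing RNA with no-RT controls and CYP1A1. Strong CYP1A1 induction would point toward the CYP1A2 assay, while weak induction of both implicates the cells or dosing.

Check the certificate's concentration and duration, and make fresh omeprazole, typically 50 µM in 0.1% DMSO final, because it degrades readily.

Send the supplier photographs before thawing, as they may replace the vial. Next time, include 1 µM 3-methylcholanthrene to distinguish bad omeprazole from unresponsive cells.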